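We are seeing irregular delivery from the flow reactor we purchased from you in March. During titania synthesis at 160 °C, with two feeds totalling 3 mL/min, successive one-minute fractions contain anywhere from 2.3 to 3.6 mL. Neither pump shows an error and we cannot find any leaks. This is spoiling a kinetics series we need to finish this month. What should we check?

Please check the back pressure first. Your fractions range around the expected 3 mL, which suggests that the pumps are delivering correctly and that vapour or gas is pushing liquid out in surges. At 160 °C, the vapour pressure is about 6 bar for water and 11 to 13 bar for isopropanol or ethanol. Titanium alkoxides also release alcohol, so boiling is possible even in a high-boiling solvent.

The quickest test is to weigh ten one-minute fractions with solvent alone at room temperature, then with solvent at 160 °C, and finally with your reagents, logging pressure throughout.

- If the flow becomes irregular on heating, or bubbles appear with the reagents, suspect boiling or dissolved gas. Degas the feeds, cool the stream before the regulator and use about 10 bar for water or 17 bar for those alcohols. Confirm first that your coil and fittings are rated for this at 160 °C.
- If it happens only with reagents, and pressure climbs and suddenly drops, titania is probably catching in the regulator. Cool, depressurise and clean it according to the manual. If it recurs, dilute the feed or use a regulator designed for slurries.
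- If it is irregular even when cold, measure each pump separately. Trapped air or a sticking check valve often raises no error, so reprime and clean the inlet filters and valves. Rinse any alkoxide line with dry alcohol, because water will precipitate titania. If both pumps are steady, try a replacement regulator.

Before resuming, aim for fraction masses within about 2 to 3% of each other, and allow at least three residence times after each change. Please repeat the affected kinetics points, since correcting for fraction volume will not correct their uncertain residence times.

If the variation remains, send us the three sets of weights, pressure logs and feed compositions, and mention your deadline so that we can identify any replacement part promptly.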